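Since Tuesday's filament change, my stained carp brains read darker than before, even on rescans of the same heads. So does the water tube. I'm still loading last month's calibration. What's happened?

Your calibration is almost certainly out of date. A new filament can change the beam's intensity and position, so last month's references no longer match. Because the water has darkened too, fading stain can't be the main explanation.

Work through these in order, rescanning the water tube after each:

1. Renew the references. Finish the recommended source conditioning, warm up, and take fresh dark and flat fields at your exact scan settings. Then scan air and water and rebuild the grey value calibration. This will probably be enough.
2. Look for settings that were reset. Compare an old log with a new one for voltage, current, filter, exposure, beam hardening correction and output grey range. Turn off automatic scaling, and compare voxel values rather than screen brightness.
3. Check the source. If raw open-beam counts are well down or drifting, or edges look soft, repeat the filament centring and focus. If that fails, ask the engineer to check its seating.

Scans made since Tuesday are probably recoverable. Rescale each linearly so that its air and water match your earlier values, then test this on a head scanned before and after the change. A remaining difference in the brain suggests a changed spectrum or iodine lost in storage.

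From now on, take flat fields every session and include an aluminium rod as a stable, denser reference.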